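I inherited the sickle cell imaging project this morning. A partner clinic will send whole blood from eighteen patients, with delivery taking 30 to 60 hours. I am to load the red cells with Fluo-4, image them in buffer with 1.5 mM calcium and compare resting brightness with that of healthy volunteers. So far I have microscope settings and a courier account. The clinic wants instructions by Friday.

First I must get the blood into properly filled citrate-phosphate-dextrose-adenine (CPDA) tubes and promptly down to 4°C, with a spacer so the cold packs cannot freeze it. My instinct was ambient heparin, because citrate binds calcium and cold slows the pumps. But cells kept warm that long burn their glucose, lose ATP and admit more calcium. I could mistake that brightness for disease. Chelation itself hardly moves the fresh signal.

A healthy volunteer's tube will ride in every parcel. My wash and loading buffers will contain glucose and calcium, and I will follow the signal until any initial overshoot settles, then fix that waiting time.

Fragile sickle cells could vanish before I see them, so I will log percent hemolysis as 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin.

Support is thin and rests on healthy blood, and other labs report mixed results. I will therefore measure local patients and controls at 0, 24, 48 and 72 hours, shaking the chilled tubes intermittently and dividing by each donor's starting value. If drift rivals the disease effect, we image at the clinic.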